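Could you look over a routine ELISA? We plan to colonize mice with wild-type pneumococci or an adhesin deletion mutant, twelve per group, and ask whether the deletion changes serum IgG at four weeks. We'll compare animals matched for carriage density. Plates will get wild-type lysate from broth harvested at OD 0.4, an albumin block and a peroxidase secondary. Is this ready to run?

Unequal exposure is the usual objection to such comparisons, and your density matching deals with it.

I'm less comfortable that the bacteria detecting the response are grown so differently from those provoking it. One genome can yield quite different sets of proteins, and a test sees only antibodies to the set it contains. Your mice will respond to aggregates and biofilms in the nose, whereas your wells will hold free-floating cells. If the deletion mainly alters responses to biofilm antigens, the groups will look alike, and you'll wrongly dismiss the gene.

Carriage antibodies do bind biofilm lysate better than mid-log lysate, probably because of that shift in proteins, so add a second coating before you start. The advantage requires a good biofilm former, so check your wild type with crystal violet and include a strong former if it does poorly.

Dilute the culture 1:100 into Todd-Hewitt broth with 0.5% yeast extract in a polystyrene dish, and leave it for 24 hours at 37°C in 5% CO₂. Wash twice gently with PBS, collect the adherent layer and lyse it exactly like the broth cells. Coat each lysate at 2 µg/mL, and run both groups and naive controls on both before reporting no difference.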